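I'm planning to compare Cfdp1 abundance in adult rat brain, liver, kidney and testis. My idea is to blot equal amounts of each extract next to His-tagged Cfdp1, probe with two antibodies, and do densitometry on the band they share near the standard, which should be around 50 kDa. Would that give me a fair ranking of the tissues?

You could end up ranking another protein. Despite the antibodies' agreement, that 50 kDa signal is probably off-target. In mouse cells, the band that drops on knockdown is around 45 kDa, though one line and no densitometry make this worth confirming in rat.

Knock down Cfdp1 in a rat cell line and verify the RNA loss. Run equal loads of control and knockdown lysate beside your tissues, stain for total protein, and probe with antibodies against unrelated regions. Rank the tissues by the band that weakens with every antibody, even if it is faint.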